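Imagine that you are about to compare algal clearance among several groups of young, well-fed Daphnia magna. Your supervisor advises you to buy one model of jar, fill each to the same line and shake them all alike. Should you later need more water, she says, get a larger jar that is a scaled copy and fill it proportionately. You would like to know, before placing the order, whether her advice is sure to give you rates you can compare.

Consider what happens if you ignore her. Put the same volume in a narrower jar, and the animals rest more, swim more slowly and clear less. Oxygen and grazer-free algal counts can match perfectly while this goes on, so you credit your treatment with something the jar did.

Does using identical jars, fills and shaking prevent that? Yes. A geometry shared by every group cannot by itself produce a difference between them. Your rates describe that setup, and you can compare them directly.

Her second suggestion earns less confidence. Deepening lowers clearance and widening generally raises it, so keeping depth over diameter constant is the sensible first try. For twice the volume, multiply each by 1.26. But nobody has established that this keeps clearance equal.

So decide what difference you could accept, and run both sizes together, six grazed and six grazer-free jars apiece, with animals, density, food, light and mixing matched. Treat them as equivalent only when the confidence interval excludes anything larger. For today's experiment, order one model of jar.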